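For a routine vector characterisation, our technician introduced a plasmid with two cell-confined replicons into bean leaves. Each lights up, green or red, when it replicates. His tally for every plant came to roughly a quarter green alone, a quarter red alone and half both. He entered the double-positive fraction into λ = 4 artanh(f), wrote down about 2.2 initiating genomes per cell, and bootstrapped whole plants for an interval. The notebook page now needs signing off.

The calculation can be approved as written. It would run low if the two replicons founded at different rates, something a common plasmid does not rule out. Here, however, cells with green alone are as frequent as cells with red alone in every plant, which is what balanced founding produces.

With f = 0.5, the usual expression correctly gives about 2.2, and plants are an appropriate unit for resampling. The value stands as the average number of detectable founders under the independent Poisson model, and no adjustment is needed.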